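Holding a condition constant, you'll find, gives an advantage to whichever candidate is most at home in it. Consider the light-activated catalysts used to label proteins. A DMSO-rich solvent keeps the iridium ones dissolved, but deazaflavin reacts with it and decays sooner. Anyone who never tried watery buffer would mistake a poor setting for a poor catalyst. That brings me to your thesis plan.

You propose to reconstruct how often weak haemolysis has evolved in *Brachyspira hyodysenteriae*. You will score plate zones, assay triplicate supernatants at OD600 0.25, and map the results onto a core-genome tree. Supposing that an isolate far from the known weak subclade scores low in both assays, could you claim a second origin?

Your broth test holds distant lineages to one condition, so a low score could reflect either low capacity or an unfavourable test. Density is your solvent, and that isolate may be your deazaflavin, although the mechanism here is unknown. You could end up announcing the loss of an ability that it still has.

Some isolates that are weak in both your assays rival the strong reference at about 0.55. Regrow yours to 0.25 and 0.55, beside that reference and a weak subclade member. If it catches up, call it strong in capacity and density dependent. If its activity is still climbing, sample later. Propose a second origin only if it stays clearly below the reference throughout.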